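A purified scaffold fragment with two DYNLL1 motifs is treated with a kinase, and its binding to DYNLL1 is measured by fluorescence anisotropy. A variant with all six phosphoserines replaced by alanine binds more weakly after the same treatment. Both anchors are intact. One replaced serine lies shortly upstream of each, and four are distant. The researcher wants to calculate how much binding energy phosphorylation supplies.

Write binding energy as G = RT ln(Kd / 1 M). Adding and subtracting the unphosphorylated wild-type value gives:

G(mutant) − G(phosphorylated) = [G(mutant) − G(unphosphorylated)] + [G(unphosphorylated) − G(phosphorylated)].

Only the second bracket measures phosphorylation. The first is the substitutions' own cost, which can arise anywhere DYNLL1 grips and accumulate across motifs. To minimize it, preserve each anchor, at least five upstream residues and a short downstream margin. Its size is poorly established, so measure it: substitute the two protected serines singly and together, and compare with wild type, all without kinase.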